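A measurement that cannot separate a structure from its neighbours credits it with their signals.

When a reporter gene is delivered to a cultured cell sheet, stray cells lying on top may light up. Flattened images count them as members, exaggerating delivery, whereas side views expose them.

Likewise, voltage dye viewed through a mouse heart's thin right wall can show a second, slower rise, probably from the partition beneath. Attributed to the wall, this light makes it seem to activate late.

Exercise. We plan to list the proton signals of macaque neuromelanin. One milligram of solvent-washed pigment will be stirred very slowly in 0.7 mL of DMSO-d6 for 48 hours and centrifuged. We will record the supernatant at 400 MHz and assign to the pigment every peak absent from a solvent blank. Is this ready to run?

Solution. Not yet. Membership is being inferred from appearing together, so bystanders will be included. Compounds clinging to the granules correspond to the stray cells and underlying muscle, and could inflate the pigment's aromatic and protein signals. A solution offers no side view, so we must remove them.

Human neuromelanin's first extract can show a 7.2 ppm peak that washes out, so suspect similar impostors here. Extract the same pellet two or three more times. Since perhaps only 5% dissolves, record each extract with water suppression and about 8,000 scans. Measure diffusion, question anything faster than the 5.1 ppm signal of the lipid dolichol, and assign only persistent peaks.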